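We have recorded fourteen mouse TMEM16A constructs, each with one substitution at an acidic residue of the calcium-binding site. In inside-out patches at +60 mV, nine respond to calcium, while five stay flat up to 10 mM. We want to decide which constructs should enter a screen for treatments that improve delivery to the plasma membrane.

That decision requires knowing whether channels are missing, so consider what produces the current. With N channels of unitary current i,

I = N·i·Pmax/[1 + (EC50/c)^h],

where Pmax is maximal open probability, c is activator concentration and h is the Hill coefficient. Failed delivery lowers N, whereas site damage raises EC50. Either flattens the trace.

To expose N, you need an activator whose EC50 stays within reach after mutation, which wildtype potency cannot tell you. Strontium fails alongside calcium. Cadmium starts about 1,000-fold weaker than calcium but shifts far less, and it needs no introduced cysteine.

Therefore, finish each calcium series with 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, without chelators. Confirm that the current washes out and is absent from untransfected patches.

A response means N exceeds zero, so failed delivery does not explain that construct's silence. It does not measure N, because cadmium may not saturate. Constructs that answer neither ion remain unresolved and need surface labeling before entering your screen.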